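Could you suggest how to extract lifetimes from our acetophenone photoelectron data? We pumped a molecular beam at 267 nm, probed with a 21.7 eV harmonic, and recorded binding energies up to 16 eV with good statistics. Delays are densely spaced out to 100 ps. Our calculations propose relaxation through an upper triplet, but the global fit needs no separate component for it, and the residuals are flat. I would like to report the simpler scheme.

Go ahead with the simpler scheme. A slow intermediate can go unseen when removing its excited electron leads to a cation state beyond the probe's reach. Your 21.7 eV photons and wide recorded range comfortably cover the relevant valence cation states, so that does not apply here.

Fit sequential kinetics convolved with the instrument response, check that decays match rises across spectral regions, and report the constants with uncertainties. Describe the upper triplet as unresolved. If it is populated, it probably empties too quickly to accumulate or overlaps a neighboring band.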